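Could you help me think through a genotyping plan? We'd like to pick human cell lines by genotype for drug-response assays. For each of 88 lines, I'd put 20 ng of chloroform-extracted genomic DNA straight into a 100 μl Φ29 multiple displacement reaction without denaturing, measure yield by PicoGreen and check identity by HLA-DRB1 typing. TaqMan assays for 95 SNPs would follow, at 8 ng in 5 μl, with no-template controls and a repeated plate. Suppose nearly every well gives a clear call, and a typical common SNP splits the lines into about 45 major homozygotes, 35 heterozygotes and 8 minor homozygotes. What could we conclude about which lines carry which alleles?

Φ29 polymerase extends random primers, displacing strands as it goes, and its proofreading keeps copying errors rare. Extracted DNA has enough nicks and transiently open regions to start the reaction without denaturation, after which the displaced strands supply more template.

The way amplification could mislead you is by losing one allele, making a heterozygote look like a clean homozygote. That mainly happens with very few starting copies or badly degraded DNA. Your 20 ng represents roughly 3,000 diploid genomes, so each allele starts with thousands of copies and chance differences in priming average out. The counts agree: a minor allele frequency of 0.29 predicts about 44, 36 and 7 under Hardy-Weinberg proportions, so there is no sign of missing heterozygotes.

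With clean no-template wells, a concordant repeat plate and matching HLA types, you can take the calls as the lines' genotypes. At that SNP, about 45 lines carry only the major allele, 35 carry both and 8 carry only the minor allele, and you can choose lines for the drug assays accordingly.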